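Does a radioactive knee mean that injected cells have settled there? In PET tracking, cells carry a radioactive metal, which they release when they die. The metal circulates and lodges in bone, so the scan exaggerates how many cells arrived. Any label that survives a change in its circumstances can go on announcing a state that has ended.

Keep that in mind when bringing us projects like this one.

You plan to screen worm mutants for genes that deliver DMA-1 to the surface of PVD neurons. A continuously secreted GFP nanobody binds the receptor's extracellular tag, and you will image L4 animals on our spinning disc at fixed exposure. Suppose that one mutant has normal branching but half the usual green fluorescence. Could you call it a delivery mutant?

The measurement assigns a location to a label that was attached an unknown time earlier. Just as the metal outlasts the cell, the nanobody can outlast the receptor's stay on the surface, collecting in endosomes as metal collects in bone. Wild-type brightness would then overstate surface receptor, and a mutant with poor uptake could be filed under poor delivery. PET users can clear released metal with a binding drug, but this label enters still attached to its target, so you must distinguish the pools.

Dimness alone cannot support your claim. The green records past exposure and is probably largely internal, despite acid and proteases; losing the endocytic adaptor AP-2 itself dims these neurons. Compare summed punctate and diffuse fluorescence in wild type, and identify puncta with RAB-7 and AP-2 markers. Check the mutant's receptor expression with a cytoplasmic red tag, and confirm nanobody secretion. Then count puncta per micron. If they fall along with total green, investigate reduced uptake before claiming surface loss.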